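A test that a fraction of normal activity can pass will miss even severe damage. Consider bacterial sensor kinases, enzymes often assessed through a light-producing reporter that they control. Dead mutants are detected, but feeble ones can regulate the light normally. Their defects emerge when the purified enzymes are assayed directly.

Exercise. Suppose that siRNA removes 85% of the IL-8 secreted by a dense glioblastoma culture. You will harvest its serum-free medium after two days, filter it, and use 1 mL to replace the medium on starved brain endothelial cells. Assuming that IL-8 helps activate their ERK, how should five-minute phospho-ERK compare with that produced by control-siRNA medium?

Solution. The design pairs incomplete removal with an abundant stimulus, and output cannot track input once it has levelled off. The depleted medium matches the feeble kinase, and phospho-ERK matches the light. Expect little difference, possibly none, which would invite the false conclusion that IL-8 is uninvolved.

Neat tumour medium can remain potent despite good silencing, probably because residual IL-8 and other factors saturate the response. Since our question concerns the responding cells, we keep the cellular assay and lower the dose. Titrate control medium until the signal declines, then compare both media at the same just-submaximal dilution, starting near 1:20 in serum-free medium. There, knockdown should give a clear but partial reduction.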